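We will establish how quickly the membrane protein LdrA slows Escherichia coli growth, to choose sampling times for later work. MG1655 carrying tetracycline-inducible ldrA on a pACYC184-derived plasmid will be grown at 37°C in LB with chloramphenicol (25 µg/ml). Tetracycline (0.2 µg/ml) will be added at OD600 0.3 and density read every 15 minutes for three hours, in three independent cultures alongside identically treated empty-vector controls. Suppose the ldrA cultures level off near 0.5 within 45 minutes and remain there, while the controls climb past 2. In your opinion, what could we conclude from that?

I'd first ask whether tetracycline really affects both cultures equally. The pACYC184 backbone carries a tetracycline resistance gene, so if cloning disrupted it only in the ldrA construct, the controls would be better protected. That deserves a glance at the map. However, 0.2 µg/ml is roughly five- to tenfold below the inhibitory concentration for sensitive MG1655. It might slow growth modestly, but should not stop it within one doubling.

I'd also consider takeover by cells that have lost the plasmid or inactivated ldrA. Chloramphenicol suppresses the former, and rare mutants would expand only a few hundredfold in three hours. They would need to start near one in a thousand to become visible, and the flat curves show no such regrowth.

I would conclude that inducing LdrA arrests growth within about 45 minutes, after less than one mass doubling, and that arrest lasts through three hours. Controls passing 2 rule out exhausted medium. Density cannot distinguish stasis from killing, which would need colony counts. For later work I'd sample just before induction, at about 10, 20 and 30 minutes for early effects, and at 45 to 60 minutes for established arrest.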